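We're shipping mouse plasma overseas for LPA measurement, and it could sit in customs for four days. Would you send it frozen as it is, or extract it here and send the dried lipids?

I'd send it frozen on dry ice, using a courier that replenishes the ice during customs holds. The measuring lab can then extract it with its own standards and validated method. The main danger is thawing, because autotaxin in plasma keeps making LPA from LPC and can raise it severalfold within hours at room temperature.

1. If you're still collecting, use chilled EDTA tubes, spin promptly at 4 °C, and spin again to remove platelets. Ask the lab about adding an autotaxin inhibitor at collection.
2. Freeze 50 to 100 µL aliquots at −80 °C and keep a duplicate set. Don't thaw existing samples just to divide them.
3. Pack for at least a week, typically 20 kg of dry ice in a thick insulated box, with a temperature logger.
4. Have the recipient confirm the import permit and the wording of the animal health declaration beforehand, since paperwork causes most holds.
5. Ship on a Monday, avoiding holidays at either end.

If nobody can guarantee replenishment, or the plasma permit is troublesome, extract it yourself. That removes the enzyme, so warming matters much less.

Use the recipient's protocol if they have one. Otherwise, add about 25 pmol of 17:0 LPA to 50 µL of plasma on ice, dilute with 0.4 mL of citrate/phosphate buffer at pH 4, and extract twice with 0.5 mL of water-saturated butanol. Avoid strong acid, which converts LPC to LPA, and neutral Folch extraction, which loses much of the LPA. Dry under nitrogen, cap tightly under inert gas, and still ship on dry ice, because polyunsaturated species oxidise in dry films. Include a blank, three extracts of pooled plasma and some of your internal standard for their calibration.

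Either way, treat every sample in the study identically. If they're irreplaceable, send a few spare aliquots first to test both the route and the assay.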